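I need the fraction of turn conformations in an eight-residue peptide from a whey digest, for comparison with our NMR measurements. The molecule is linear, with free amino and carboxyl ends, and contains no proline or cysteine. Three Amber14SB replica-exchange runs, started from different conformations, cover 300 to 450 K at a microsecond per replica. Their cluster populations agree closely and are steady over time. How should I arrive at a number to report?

Calculate the turn fraction separately from each run's 300 K frames, and average the three values. Agreement among repeats can mislead for small head-to-tail rings, where closure can force neighboring ψ angles to flip together and hold every run in one basin. Your chain has free ends, so that constraint is absent, and stable agreement from different starts is reasonable evidence of convergence.

Discard the initial equilibration, for example the first tenth. Choose one definition of a turn before counting, such as a nonhelical segment with less than 7 Å between the alpha carbons of residues i and i+3. Divide the qualifying frames by all retained frames. Report the mean with its standard error, which is the standard deviation across runs divided by √3. Individual frames are too correlated to serve as replicates.

Make the routine check that replicas travel up and down the ladder. Then calculate couplings and NOE distances over the whole ensemble for your NMR comparison. Your existing simulations should be sufficient.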